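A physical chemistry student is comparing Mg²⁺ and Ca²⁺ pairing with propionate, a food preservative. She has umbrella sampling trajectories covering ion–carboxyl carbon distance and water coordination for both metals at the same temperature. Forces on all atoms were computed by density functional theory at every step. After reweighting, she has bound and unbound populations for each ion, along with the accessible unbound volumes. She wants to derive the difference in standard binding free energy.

A hasty answer would treat −RT ln(Pb/Pu), from the bound and unbound populations, as a standard free energy, although it depends on box size. More room makes the separated state more probable.

For one ion and one ligand, Pb/Pu equals the association constant divided by the accessible unbound volume Vu, with the constant expressed as a volume. At 1 mol/L, each molecule has 1.661 nm³, so the dimensionless constant is (Pb/Pu)(Vu/1.661 nm³). Converting concentrations to activities multiplies this by γcomplex/(γion·γligand). Taking −RT times the logarithm gives:

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γligand/γcomplex).

Had the populations come from a classical model with both ions' charges scaled by 0.8, calcium could be underbound, and each ion would need its own acetate calibration. Her forces come from electronic structure calculations, in which the electron density responds to coordination. There is no charge scaling factor to adjust.

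She can therefore evaluate the expression for each metal and subtract, reporting the density functional and the usual sampling and finite-size uncertainties.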